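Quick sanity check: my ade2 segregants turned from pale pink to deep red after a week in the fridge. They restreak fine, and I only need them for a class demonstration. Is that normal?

Yes, that's completely normal, and they're fine for your demonstration. An ade2 mutant is blocked partway through adenine synthesis, so once the adenine in the plate runs low, an intermediate builds up and is converted into a red pigment in the vacuole. The color keeps developing in the cold, and a few days in the fridge is a standard way to make it easier to score.

For the class, streak fresh plates about a week ahead on ordinary YPD without added adenine, since extra adenine keeps the colonies pale. Grow them for three days at 30 °C, then refrigerate until needed. Fresh growth will start out cream or pink even when it comes from a deep red colony. Well-spaced colonies with access to air color best, so wait until they've grown before wrapping the plates. Your current plates should also keep for several weeks, wrapped and upside down, as a backup.

Put an ADE2 strain on the same plate for a white comparison. If you'd like to connect color to the nutritional defect, streak both on medium lacking adenine, where only the ADE2 strain should grow.

Pick a solidly red colony when you restreak, because white ones occasionally appear. These are usually petites, which have lost respiration and form small colonies, or cells with a second mutation earlier in the adenine pathway. If one turns up, it makes a good puzzle for the students, since a cell can lose the red color without regaining the ability to make adenine.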